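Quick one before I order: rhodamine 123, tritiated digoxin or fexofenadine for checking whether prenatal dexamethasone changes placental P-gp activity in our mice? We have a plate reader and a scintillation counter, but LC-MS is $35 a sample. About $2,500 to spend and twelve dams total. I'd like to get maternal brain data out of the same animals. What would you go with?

I'd order unlabelled paclitaxel instead, which covers both tissues. Digoxin works for brain but responds weakly to mouse placental P-gp, probably bypassing it through gap junctions between the two syncytial layers, so you could miss a real change. Rhodamine 123 suffers from tissue autofluorescence and poorer selectivity, and poorly permeable fexofenadine may share digoxin's problem.

- Use six dams per group, infusing about 3 µg/h by subcutaneous minipump for 48 hours. Confirm a plateau with tail samples.
- Collect maternal plasma, brain and litter-pooled fetal plasma at E17.5, perfusing the brain because residual blood inflates its levels.
- Compare ratios to maternal plasma, correcting fetal ratios for binding by equilibrium dialysis in each group.

Those 36 LC-MS samples cost $1,260, leaving room for pumps and checks. Get a quote first, and confirm they can quantify 0.2 ng/mL, as fetal levels are low.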